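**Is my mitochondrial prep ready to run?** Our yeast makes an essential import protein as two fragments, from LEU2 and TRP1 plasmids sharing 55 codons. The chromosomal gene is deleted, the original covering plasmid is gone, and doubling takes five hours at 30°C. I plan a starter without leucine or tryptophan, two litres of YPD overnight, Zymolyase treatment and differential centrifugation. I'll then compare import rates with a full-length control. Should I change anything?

**Best answer**

Most people would ask about a leftover wild-type copy, but you have removed both sources. What I notice is that handicapped cells will multiply for hours before anyone examines them. Any rare cell that sheds a handicap leaves more descendants, so the harvest can differ from the inoculum. After a gene editor is delivered with a harsh reagent, for instance, the edited share of a culture can shrink, probably because the least dosed cells outgrow the rest.

Your handicap is the split, and the shared codons offer a way out. Recombination can probably rebuild the gene, making the second plasmid dispensable. Survival in YPD demands only a working protein, in whatever form. Import would shift towards normal, and you would underestimate the defect.

So replace the YPD. Full-length protein can return in one unselected night, whereas continuous selection for both markers can keep it undetectable, although the evidence is limited to one strain. Use 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan for every plate, starter and main culture, including those of a control carrying both markers. At your doubling time, going from OD600 0.05 to 0.8 takes twenty hours. Since some recombinants could keep both markers, blot each preparation with antibodies recognising both fragments, and discard any with a full-length band.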